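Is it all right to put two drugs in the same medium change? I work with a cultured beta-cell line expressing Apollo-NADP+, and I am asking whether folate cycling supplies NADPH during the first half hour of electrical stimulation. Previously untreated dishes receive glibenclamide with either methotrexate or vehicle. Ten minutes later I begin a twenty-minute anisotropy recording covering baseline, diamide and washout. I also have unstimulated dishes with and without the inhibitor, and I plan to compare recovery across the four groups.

Yes, add them together. Simultaneous dosing becomes a problem when methotrexate sits on the cells through many hours of stress. It can then inhibit NAD kinase as well as folate cycling, which may prevent the NADP+ pool from growing and so conceal the folate contribution. In those experiments, you let the stress run and introduce the inhibitor for the last hour.

Your cells see methotrexate for thirty minutes in total, and that early period is what you want to study. There is no prolonged exposure to avoid, so a delayed addition would only shorten the time available for the drug to act.

Go ahead with your four groups and match the solvent across them. Fit recovery with a free endpoint, and report both the half-time and the final anisotropy minus baseline. Check that diamide produces comparable drops. If you find no difference, confirm that methotrexate acts this quickly in your line, and limit the conclusion to early stimulation. It would not tell you what cells use after hours of adaptation.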